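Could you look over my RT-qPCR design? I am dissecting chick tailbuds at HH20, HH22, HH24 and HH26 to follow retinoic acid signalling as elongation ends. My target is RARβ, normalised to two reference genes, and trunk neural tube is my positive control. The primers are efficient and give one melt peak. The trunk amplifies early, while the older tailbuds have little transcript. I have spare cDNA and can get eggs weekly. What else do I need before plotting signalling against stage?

You need a different target, tested in tailbud tissue. RARβ is weakly expressed in the late chick tailbud even though retinoic acid signalling is active. Measuring that transcript more precisely will not fix this, and your trunk control establishes only that the assay detects it. Crabp2 does reveal the activity. Its response elements are DR1/DR2 rather than DR5, which might explain the difference.

1. Design Crabp2 primers, confirm that they cannot amplify Crabp1, and measure their efficiency.

2. Dissect matched HH19-22 tailbuds and culture them for 24 hours. Give separate groups vehicle, RAR and RXR antagonists at 5 µM, the synthesis inhibitor disulfiram at 1-10 µM, or all-trans retinoic acid at 100 nM. Prepare independent biological replicates.

3. Measure both targets, checking that the explants are healthy and the reference genes stable. Subtract the mean reference Ct from the target Ct to obtain ΔCt, then subtract the vehicle ΔCt to obtain ΔΔCt. With efficiencies near 100%, relative expression is 2^(−ΔΔCt).

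4. Accept Crabp2 if both kinds of inhibition lower it. This is the decisive step. Added retinoic acid should raise it, but that alone would not show that its normal expression depends on the pathway. Support for the marker comes from qualitative staining of small samples, so establish the size of the response yourself.

5. Run your stored cDNA for Crabp2, adding Raldh2 and Cyp26a to follow the source and sink. Keep RARβ for comparison.

6. Hybridise sections from siblings for Crabp2, because homogenising hides which cells respond. Expect mesoderm progenitors first, the neural chordoneural hinge by HH24, and a few distal notochord cells by HH26.

Label the plot as relative Crabp2 expression and show the inhibitor results beside it. The values cannot be converted into retinoic acid concentrations.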